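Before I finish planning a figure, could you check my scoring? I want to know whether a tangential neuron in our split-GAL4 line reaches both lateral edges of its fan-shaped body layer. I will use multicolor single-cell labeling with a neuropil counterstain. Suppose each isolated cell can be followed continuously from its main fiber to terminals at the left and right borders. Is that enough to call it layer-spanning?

Yes, it is. Relying on one line becomes a concern when an arbor ends early, because fan-shaped body cells in a particular split-GAL4 line reportedly look shorter than they do elsewhere. Your cells would be traceable to both borders, and neither lost branches nor incomplete labeling could create that reach. You therefore need no second driver for this question. Follow each cell through the stack, mark its outermost terminals against the counterstain, give the line and cell count in the legend, and report the neuron as spanning its layer.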